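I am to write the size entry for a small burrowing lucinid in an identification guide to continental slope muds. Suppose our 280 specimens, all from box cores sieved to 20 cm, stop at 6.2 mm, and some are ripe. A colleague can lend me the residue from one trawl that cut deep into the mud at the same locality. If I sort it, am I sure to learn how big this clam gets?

No, although it is worth sorting. Without it I would be relying on one gear, and any sizes that gear misses would be missing from the guide. In trench thyasirids, cores and sledges can catch small shells by the hundred while overlooking larger ones of a different shape. For my lucinid that is only a risk, and I shouldn't assume a large form exists. The ripe animals can't exclude one, though, because bivalves can grow after maturing.

Even in thyasirids, support for the trawl's advantage is slight, and it is unclear whether digging deeper or crossing more ground is what helps. I can check my own case by setting the biggest trawled shells beside the biggest cored ones, including anything labelled as another lucinid. If bigger ones turn up, I'll try matching them by prodissoconch or DNA, then measure a series to 0.1 mm and describe both ends.

One haul with nothing bigger would fall short of the several well-stocked sites needed to accept a small limit. I'll borrow the residue and, unless it changes the figure, write "to 6.2 mm in the material examined, full-grown size and form unconfirmed", with gear and sieved depth.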